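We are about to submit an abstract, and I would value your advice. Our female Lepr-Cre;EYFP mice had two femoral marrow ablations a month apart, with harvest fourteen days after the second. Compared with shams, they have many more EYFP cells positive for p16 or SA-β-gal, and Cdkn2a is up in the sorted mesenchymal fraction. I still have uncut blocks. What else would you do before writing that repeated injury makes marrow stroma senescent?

Co-stain fresh sections for each marker with perilipin and LepR, and score adipocytes apart from stroma. After two ablations, expect most positive EYFP cells to be fat cells that kept the label when they differentiated. Your qPCR cannot identify them, as sorting discards most mature adipocytes.

Confirm each nucleus's owner in z-stacks, then compare cell density and percent positive for each type against shams, mouse by mouse. Claim a stromal increase only if perilipin-negative, LepR-positive cells stain more often. Meanwhile, write "increased senescence-associated markers in the Lepr lineage, likely in adipocytes."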